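Chemicals used to prepare a sample can stay with it and muffle its detection. I've met this twice in today's reading. In rapid Nanopore library preparation, pipetting extra DNA extract to reach the recommended mass can backfire, since one common elution buffer reportedly inhibits the reaction. Azide is the suspect, and the advice is to cap the volume.

In enzymatic assays of oxidised glutathione, blood samples washed with dichloromethane read low against unwashed standards. Dissolved solvent probably inhibits the enzyme. Switching to octanol does the same preparative job with hardly any penalty.

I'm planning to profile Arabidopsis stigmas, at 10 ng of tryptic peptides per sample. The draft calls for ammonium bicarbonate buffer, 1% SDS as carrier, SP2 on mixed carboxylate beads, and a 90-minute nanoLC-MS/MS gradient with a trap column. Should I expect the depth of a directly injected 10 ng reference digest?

My samples meet a helper chemical that the reference never sees. SDS lines up with the buffer and the solvent, though what it probably harms is chromatography and ionisation. I should expect broadened peaks and only about a quarter as many identifications, which I could easily mistake for poor digestion.

Although SP2 handles 5% SDS at 250 ng, that latitude disappears at 10 ng. Capping it at 0.1%, Nanopore fashion, would roughly break even. Substitution, as with octanol, does better, because mixed-length polyethylene glycol at 0.01–0.1% can lift identifications above those of untouched digest. I'll drop the SDS and make a 2% stock of PEG 200, 400, 600, 3000, 4000 and 8000 in equal parts, adding 0.75 µL per 14.25 µL of digest before the beads.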